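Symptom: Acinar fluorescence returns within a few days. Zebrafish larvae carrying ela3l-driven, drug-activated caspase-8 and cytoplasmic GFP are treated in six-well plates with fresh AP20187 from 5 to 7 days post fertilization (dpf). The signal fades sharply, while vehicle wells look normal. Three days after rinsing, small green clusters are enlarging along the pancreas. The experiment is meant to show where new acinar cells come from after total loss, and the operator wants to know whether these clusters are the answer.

Likely cause: The larvae were treated while the pancreas was still in rapid developmental growth, which lasts until about 7 dpf. Immature cells probably begin expressing the transgene after the rinse and so avoid death. Expect a remnant on the order of 5%, enough for its growth to obscure any contribution from progenitors. Raising the concentration will not remove cells that have yet to make the caspase.

Remedy:

1. Repeat with 5 µM AP20187 added at 7 dpf and removed at 9 dpf. This is the change that matters most.
2. If your temperature or feeding regime alters growth, give untreated fish 48 hours of EdU at a series of ages. Find where incorporation falls, and try ablations before and after that age.
3. Take treated and control fish 0, 2, 4, 6 and 8 days after the rinse. Keep each group in EdU for its final 48 hours.
4. Divide treated acinar volume by control volume at the same age. Base your verdict on days 2–4. Day 0 includes tissue that is still being cleared, and by day 8 early and late treatments give similar volumes.
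5. Use a nuclear reporter for counting, as clumps of cytoplasmic GFP can look like living cells. Check by qPCR that ela3l and trypsin transcripts have fallen.
6. Look for reporter-positive nuclei containing EdU up to day 4. If they are frequent, try older larvae.

Signs of success: Virtually no acinar cells remain, little changes for about four days, and regrowth picks up around days 6–8.

Cautions: A few ptf1a-positive, ela3l-negative cells survive in the head of the pancreas even on this schedule. Visualize them with a ptf1a reporter or carboxypeptidase A staining. Neither their role in recovery nor the proposed escape route has been confirmed by permanent lineage tracing. Other start ages are largely unexplored, so rely on step 6 to validate yours.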